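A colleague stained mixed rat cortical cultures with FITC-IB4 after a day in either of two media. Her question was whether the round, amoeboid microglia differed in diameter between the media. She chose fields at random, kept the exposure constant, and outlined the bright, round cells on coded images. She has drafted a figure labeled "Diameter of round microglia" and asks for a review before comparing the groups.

**Review:** The staining suits the question, and she can proceed. IB4 causes trouble when it is used to count all microglia on an astrocyte layer, because ramified cells can fade into the background. Such totals need Iba1 or CD11b. Her measurement, however, concerns only round cells, which are the ones the lectin shows clearly. Ramified cells would have been excluded however well they stained, so missing them changes nothing. She should average the diameters within each culture, compare the media across sister cultures, and keep her figure label as written.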